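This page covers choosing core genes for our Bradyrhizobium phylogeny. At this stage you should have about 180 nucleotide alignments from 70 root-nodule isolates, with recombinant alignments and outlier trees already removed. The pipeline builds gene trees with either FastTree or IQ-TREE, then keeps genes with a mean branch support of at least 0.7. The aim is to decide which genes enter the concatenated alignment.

Among close bacterial relatives, FastTree's SH-like supports can average far above IQ-TREE's SH-aLRT supports. At 0.7, FastTree may pass nearly every gene where IQ-TREE would pass about half.

1. Choose IQ-TREE, because the cutoff suits its scores. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one gene per core.
2. Average all internal supports, divide by 100 and apply the cutoff. Include zeros, since omitting them flatters poorly resolved genes.
3. If FastTree is unavoidable, give it its own cutoff. Score about 50 representative genes with both IQ-TREE and double-precision `FastTree -nt -gtr -gamma`, and pick the value that best matches IQ-TREE's choices. Confirm it on other genes, because this shortcut is untested.
4. Record the program, model, cutoff and fraction kept, because a cutoff alone cannot be interpreted.
5. Analyse the concatenation in IQ-TREE with model selection and several independent searches, to guard against local optima.
6. Compare it with the tree from all screened genes, since filtering does not guarantee greater accuracy.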